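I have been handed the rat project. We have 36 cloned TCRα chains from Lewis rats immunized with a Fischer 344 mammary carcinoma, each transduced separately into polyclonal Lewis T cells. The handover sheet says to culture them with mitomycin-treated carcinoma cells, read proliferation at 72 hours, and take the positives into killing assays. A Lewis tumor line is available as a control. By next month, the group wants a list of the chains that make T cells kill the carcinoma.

The carcinoma is the only stimulator on that sheet, yet T cells can kill a tumor without measurably dividing in response to it, possibly because it offers little costimulation. I could discard about half my killers. That estimate rests on limited mouse evidence, so I must check it in rats.

I will add parallel plates of mitomycin-treated, washed Fischer splenocytes, which share the tumor's MHC, at 300,000 per 100,000 responders. Lewis splenocytes will be their control. The tumor plates stay, since some killers may respond only there.

I will run triplicates, repeat independently, and score each assay separately by ANOVA with Tukey's correction. To pass, a chain must exceed its own backgrounds and the allogeneic responses of untransduced and vector-only cells. Passing either assay is enough.

Killing then decides. After 24 hours with untreated fluorescent targets at 2:1, I will measure the fraction of targets stained by propidium iodide, keeping chains that significantly outkill control T cells and spare the Lewis tumor. I will also test some double negatives before discarding those.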